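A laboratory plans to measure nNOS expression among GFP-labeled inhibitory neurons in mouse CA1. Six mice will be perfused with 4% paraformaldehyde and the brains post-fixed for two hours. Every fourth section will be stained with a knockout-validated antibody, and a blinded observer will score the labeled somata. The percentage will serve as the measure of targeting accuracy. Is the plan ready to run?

Cross-reactivity is the usual worry, but the knockout validation deals with it.

Less obvious is that a lack of binding, in crosslinked material, will be taken for a lack of protein. A probe cannot distinguish an absent molecule from one whose recognition site is blocked. Cells carrying abundant HIV envelope protein, for instance, can stain faintly because a neighboring sugar chain screens the spot that the antibody recognizes.

In this plan, the fixative probably provides the screen. Expect roughly half of the somata that light fixation would reveal to score negative, although the loss varies with antibody and population. Accurate targeting would then be reported as leaky, and a few brilliantly stained cells would not show that weaker ones were detectable.

The plan therefore needs revision, and its short post-fix is no guarantee. The concentration must come down too. Use 1% paraformaldehyde briefly, and omit the 4% perfusion. As an unvalidated starting point, immerse hippocampal blocks at 4°C for one, two or four hours, and adopt the shortest time that preserves structure and GFP throughout. Stain a 4% comparison in the same batch. Light fixation also reveals nNOS in pyramidal cells, so confirm in thin confocal planes that signal lies within each labeled neuron. Report the percentage with its fixation, as a lower bound that misses cells stained only in their processes.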